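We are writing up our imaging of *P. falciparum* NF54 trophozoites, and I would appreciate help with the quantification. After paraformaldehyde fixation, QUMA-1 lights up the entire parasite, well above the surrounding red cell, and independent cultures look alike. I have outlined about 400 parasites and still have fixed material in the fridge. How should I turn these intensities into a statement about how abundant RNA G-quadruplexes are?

You need one more experiment before making that statement, because a substantial part of your fluorescence probably comes from DNA. The dye earned its reputation for RNA selectivity in human cells. Fixed *P. falciparum* also stain throughout, yet much of the signal seems to sit in the nucleus and yield to DNase, with just some yielding to RNase. Your outlines would overestimate RNA however well the cultures agree. Support for this is still limited and qualitative, so measure it in your own material.

1. Make five slides from each culture and permeabilise them. Keep one as an unstained background control.

2. Incubate the others at 37°C for one hour with, respectively, buffer alone, DNase at roughly 0.12 U/µl, RNases A and T1, and all the enzymes together.

3. Apply 1 µM QUMA-1 and DAPI to those four. Check that DNase has removed the nuclear DAPI staining, since otherwise you could mistake undigested DNA for resistant signal.

4. Keep exposure constant and select trophozoites of similar maturity, because older ones contain more DNA. Where your optics allow, use DAPI on the slides that retain it to separate nuclear from cytoplasmic measurements.

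5. Work out (buffer-only − digested)/(buffer-only − unstained) for DNase and again for RNase. These are rough sensitive fractions and need not sum to one.

6. Inspect the combined digest. Remaining signal points to incomplete digestion or nonspecific dye binding.

In the paper, reserve "candidate RNA G-quadruplexes" for staining that is both RNase-sensitive and DNase-resistant, and avoid extending it to the amount folded in live parasites. If you must submit with only the current images, describe QUMA-1 fluorescence with a probable substantial DNA component and drop the abundance claim.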